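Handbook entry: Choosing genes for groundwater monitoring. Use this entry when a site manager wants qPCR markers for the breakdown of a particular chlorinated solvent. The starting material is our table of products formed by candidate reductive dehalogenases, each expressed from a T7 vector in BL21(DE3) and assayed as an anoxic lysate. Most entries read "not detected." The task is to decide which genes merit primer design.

Every negative in this table comes from BL21(DE3), where weak dehalogenase activity can conceal real substrates.

1. Re-express a known enzyme under trc in DH5α, which can perform much better even unaided.
2. Add pRSFDuet carrying btuCEDFB for B12 uptake. It can roughly double activity despite the absence of T7 polymerase.
3. Compare product per amount of cells across hosts with matching plasmids, including empty-helper controls, because supporting evidence is limited.
4. Rescreen in the best system before choosing markers. Check cobalt loading before rejecting a gene, since poorly loaded enzymes give inconclusive negatives.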